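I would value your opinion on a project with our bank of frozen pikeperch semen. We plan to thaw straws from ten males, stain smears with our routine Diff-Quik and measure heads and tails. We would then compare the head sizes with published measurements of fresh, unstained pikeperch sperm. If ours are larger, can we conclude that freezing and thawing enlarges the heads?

Staining can itself change head size, so that comparison cannot isolate freezing. Standard Diff-Quik swells fresh Russian sturgeon sperm heads, and in thawed pikeperch this is a risk to check.

Divide one thawed sample among Diff-Quik, the complete Spermac protocol, which works in Russian sturgeon, and an unstained, unactivated phase-contrast mount. Measure about 30 heads and tails each on coded images. Larger stained heads suggest swelling. Keep Diff-Quik if it agrees with the unstained cells, and change if only Spermac agrees. Then check fresh semen likewise, and compare fresh and thawed portions from the same males.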